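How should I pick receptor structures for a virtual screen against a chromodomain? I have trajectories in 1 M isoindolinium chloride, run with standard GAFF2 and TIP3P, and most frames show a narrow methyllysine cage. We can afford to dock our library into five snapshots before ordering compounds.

Most people would cluster the frames and take five representatives. However, isoindolinium can stack despite its charge, depleting free probe, so useful open cages may be missing altogether. Check for lingering stacks and a prominent 3.5–6 Å peak in the ring-centre radial distribution. If present, rerun with uncharged ring-centre dummies that repel only one another (Lennard-Jones Rmin = 12 Å, ε = 0.0001 kcal/mol). This fix is lightly tested, so confirm even mixing. Then choose open snapshots, including rare ones, that reproduce known ligand poses within 2 Å.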